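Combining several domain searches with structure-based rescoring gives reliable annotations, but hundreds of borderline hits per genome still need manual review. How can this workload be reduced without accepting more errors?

Review recurring cases once, at the family level. Cluster borderline regions across genomes, starting around 40% identity and 80% mutual coverage, and split clusters by domain architecture. Inspect the alignment, a representative and any outliers, then save the decision as a rule for later genomes. A few profiles often cause much of the queue, so fix their seeds or thresholds first.

Calibrate each program separately on known wrong-superfamily hits, since a shared cutoff can swell the queue. If you rescore on fold-critical residues, false hits reported by HMMER3 tend to look more significant than those from HMMER2's whole-domain (glocal) mode, so HMMER3 will probably need a stricter cutoff.

Next, use past manual decisions to train a simple classifier, such as logistic regression, on calibrated score, profile coverage, margin over competing families, compositional bias, structural agreement and ortholog support. Agreement among similar search tools deserves little extra weight because they share mistakes. Set automatic acceptance and rejection thresholds to match your current error rates, leaving only the middle for review. With few recorded decisions, start with explicit rules, such as keeping the best of overlapping hits from one clan.

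Validate on held-out families and lineages, since random splits leak close homologs and flatter performance. Then audit both automatic accepts and rejects blind. Zero errors in 300 independent, randomly sampled calls puts the 95% upper bound near 1%.

Order what remains by whether the decision changes a biological conclusion, such as the only evidence for a pathway. The rest can be labeled at superfamily level or left explicitly unresolved.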